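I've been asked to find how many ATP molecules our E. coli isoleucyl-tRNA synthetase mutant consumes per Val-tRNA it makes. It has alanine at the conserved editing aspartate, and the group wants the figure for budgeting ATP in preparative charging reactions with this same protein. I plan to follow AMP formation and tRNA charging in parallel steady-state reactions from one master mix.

Does it matter that this protein may be sluggish? The substitution reportedly cuts steady-state isoleucine charging severalfold in the *E. coli* enzyme, and in a eukaryote-like bacterial version it slows transfer as well. If I were setting its valine transfer against wild-type isoleucine transfer, I would need to measure its own isoleucine transfer first.

But nobody is asking about wild type or about an individual step. My numerator and denominator both come from the mutant under identical conditions. Whatever the substitution does is part of the answer they want, and the fraction of active enzyme cancels. Rapid-quench work would add nothing.

So I'll put labelled ATP in one reaction and follow AMP by thin-layer chromatography. The other gets labelled valine, and I'll count acid-precipitable product. Total ATP, valine, tRNA, enzyme and temperature will match. I'll subtract enzyme-free blanks and take slopes from the linear part of each time course.

I'm going ahead with the paired assays, and will hand over the AMP rate divided by the Val-tRNA rate as this mutant's ATP use per charged tRNA.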